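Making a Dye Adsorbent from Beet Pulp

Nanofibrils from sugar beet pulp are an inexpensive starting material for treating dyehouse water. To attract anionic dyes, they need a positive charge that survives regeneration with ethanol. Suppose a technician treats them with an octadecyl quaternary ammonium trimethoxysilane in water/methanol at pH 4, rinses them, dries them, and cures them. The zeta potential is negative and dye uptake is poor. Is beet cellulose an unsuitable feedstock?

Suspect the reaction conditions before rejecting the feedstock. Silanols condense slowly at pH 4, so the rinse probably carried off the reagent before heat could fix it. A longer cure cannot bring it back.

Repeat the treatment in weak base. Per gram of dry fibrils, stir 83 mL of 42 wt% methanolic silane in 333 mL of water at pH 8 for two hours. Meanwhile, mix 33 g of 3 wt% fibril suspension with 133 mL of methanol for half an hour. Pour them together, correct the pH to 8, and allow 24 hours of stirring at room temperature. Centrifuge, wash with water, freeze-dry, and cure, starting with an hour at 110 °C.

Support for this recipe is limited to one silane and one kind of fibril, so verify it on beet material. After an ethanol wash, treated fibrils should be positive and untreated ones negative. Use electron microscopy too, because silane particles can form at this pH and may bind dye themselves. Test repeated regeneration and any prolonged exposure to alkaline effluent separately.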